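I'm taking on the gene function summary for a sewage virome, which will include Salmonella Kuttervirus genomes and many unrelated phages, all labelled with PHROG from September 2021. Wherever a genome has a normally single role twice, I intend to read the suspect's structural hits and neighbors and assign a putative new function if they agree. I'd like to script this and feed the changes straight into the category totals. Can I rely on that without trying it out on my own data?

No, I can't rely on it across the whole virome. The support comes from one family in closely related phages, and how often the procedure gives the right answer has not been established.

That family is phrog_800 in Kuttervirus. Where it lies far from the terminase pair, adjoins predicted nucleotide metabolism genes and matches deoxynucleoside kinase structures, I can replace "terminase small subunit" with "putative deoxynucleoside kinase".

For the rest, I'll first run the script on reference phages resembling mine, hiding experimentally established functions and seeing whether it recovers them or overturns correct names. I'll also review its proposed changes in my virome by hand. Simply trusting high PHROG scores wouldn't help, as they don't test a family's name.

My first rule to try will require a broad pdb70 match above 80% probability with an E-value below 1e-3, neighbors indicating the same function, and another gene filling the original role. Supported labels will stay. Conflicts, small domain matches and contigs too short to check will count as uncertain. I'll total the categories after that review, marking each new function as putative and storing its original label, release and evidence.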